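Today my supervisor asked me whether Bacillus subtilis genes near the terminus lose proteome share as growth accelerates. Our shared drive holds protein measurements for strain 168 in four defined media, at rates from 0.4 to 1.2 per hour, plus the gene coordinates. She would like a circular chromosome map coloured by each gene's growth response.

Coloured from our cultures alone, the map could mislead her, because one study's slopes often point the wrong way and can mask or flip the whole gradient. I will add every published wild-type, steady-state series with at least a twofold growth range. Each gets its own regressions of ln(copy fraction) on growth rate. From the slopes k and standard errors SE, a gene's colour becomes Σ(k/SE²)/Σ(1/SE²). I will also redo this with random samples of conditions at several sizes. If the positional correlation keeps strengthening to the end, my map probably understates it.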